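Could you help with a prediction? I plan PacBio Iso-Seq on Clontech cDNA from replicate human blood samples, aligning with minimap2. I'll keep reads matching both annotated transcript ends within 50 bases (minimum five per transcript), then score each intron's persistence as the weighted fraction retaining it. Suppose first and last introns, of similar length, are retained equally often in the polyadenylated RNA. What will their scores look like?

The molecules begin as polyadenylated RNA, are primed with oligo(dT), and are copied towards the 5′ end. Degradation or incomplete reverse transcription yields cDNAs containing the last intron's position but lacking the first, so the raw library may well favour 3′ ends. To inflate the last intron's score, however, those partial copies would have to enter the calculation. Requiring both annotated ends within 50 bases removes them, along with products primed at A-rich sites inside introns. Every surviving read reports on both introns, giving them the same denominator.

A second loss occurs because retaining molecules are longer and less likely to survive copying, PCR and sequencing intact. This can lower both scores appreciably. Separating them would require one retaining form to be lost more than the other, but a complete cDNA must traverse the intron wherever it lies, and similar lengths impose similar penalties. An unusually structured or A-rich intron could skew an individual gene, though that gives little reason to expect a general 3′ excess.

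After alignment, the remaining reads are counted and weighted. Near the five-read minimum, one read shifts the raw fraction by 0.2, so individual pairs will scatter without a preferred direction.

First and last introns should therefore have about the same persistence scores across transcripts, with no systematic advantage for the last. Both may fall below the true retention fraction, especially when the introns are long.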